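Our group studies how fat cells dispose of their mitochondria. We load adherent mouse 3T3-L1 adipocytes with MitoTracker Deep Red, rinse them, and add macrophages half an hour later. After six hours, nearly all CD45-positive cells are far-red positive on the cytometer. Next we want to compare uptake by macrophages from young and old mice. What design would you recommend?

First change when you load the adipocytes. Half an hour after rinsing they are still giving off dye, which can reach every macrophage and stain its resident mitochondria. An apparent age effect might reflect only how much dye the macrophages accumulate.

Load a day ahead, using 100 nM at 37°C for 20 minutes. Wash with PBS and then five times with medium. Most importantly, allow the attached adipocytes a consistent 24 hours without dye. As you aren't harvesting them, remove the spent medium and wash the monolayer again just before adding macrophages.

For both ages, always include wells where a 0.4 µm insert separates the two cell types for all six hours. The percentage positive there, less the percentage with unstained adipocytes, should approach zero, and the median should not move. Evidence for the 24-hour figure is narrow and based on microscopy, so adjust it if your cytometer still detects leakage. Because inserts cannot reveal dye exchanged by touch, look for discrete internalized organelles and verify any age difference with a mitochondrial fluorescent protein.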